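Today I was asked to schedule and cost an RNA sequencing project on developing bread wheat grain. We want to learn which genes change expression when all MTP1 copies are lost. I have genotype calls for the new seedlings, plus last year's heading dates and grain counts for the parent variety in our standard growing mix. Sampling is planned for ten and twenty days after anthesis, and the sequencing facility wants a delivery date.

Most people would copy last year's conditions and count forward from flowering. If I did that, I could find only unfertilised ovaries on sampling day. Wheat needs MTP1 to retain spare zinc in its nodes, and without it even unamended compost can cause total sterility on the male and female sides. Sandy soil with half the zinc is tempting, but the normal stature it gives comes with no selfed grain.

So the first entry on my calendar is washing all the mix from the seedlings' roots. I will pot them in sand and perlite, 1:1 by volume, and budget for three feeds a week throughout, with all the usual nutrients but only 0.005 µM zinc sulfate. Wild-type siblings must get identical treatment, or I will confuse genotype with nutrition. Our conclusions will apply to low zinc supply.

This rescue is thinly tested and may differ in our background. I will look for starch-filled pollen with iodine, assay anther zinc if it is missing, and confirm the delivery date once grains are swelling.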